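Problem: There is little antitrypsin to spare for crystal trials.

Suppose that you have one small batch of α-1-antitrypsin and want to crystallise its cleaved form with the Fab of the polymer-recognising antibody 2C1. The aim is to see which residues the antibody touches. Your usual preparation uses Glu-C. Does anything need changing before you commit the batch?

No change is needed. The choice of enzyme causes trouble when small methyl NMR shifts between cleaved monomer and polymer are being interpreted. In that comparison, Glu-C's P5–P4 cut introduces differences at the foot of sheet A that seem to belong to the polymer, and chymotrypsin is used instead.

Your goal is a crystal of an antibody complex. Glu-C-cleaved antitrypsin displays the 2C1 epitope and binds the Fab, which is what this job requires. Switching to chymotrypsin would only divert scarce protein into covalent complex with the protease.

Digest with Glu-C as you normally would, and check on a gel that the reaction has finished. Clean up the product by anion exchange, mix it with a slight molar excess of Fab, and isolate the bound species by size exclusion. Confirm that the peak contains both partners, then concentrate it and set up your crystallisation screens.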